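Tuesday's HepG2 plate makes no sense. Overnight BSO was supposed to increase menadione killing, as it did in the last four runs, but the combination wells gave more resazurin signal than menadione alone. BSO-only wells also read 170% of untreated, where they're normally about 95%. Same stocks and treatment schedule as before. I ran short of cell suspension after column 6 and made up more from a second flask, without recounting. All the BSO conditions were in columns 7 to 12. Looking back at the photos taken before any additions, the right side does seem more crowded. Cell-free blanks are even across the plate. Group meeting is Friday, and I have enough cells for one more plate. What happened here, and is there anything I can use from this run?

Most likely the second suspension was denser, so columns 7 to 12 started with more cells. The photos show crowding before treatment, which would explain both high BSO readings.

- Columns 1 to 6 still give a usable menadione response.
- After subtracting blanks, compare combination/BSO-only with menadione/untreated. Treat this as provisional, since crowding can blunt menadione toxicity and saturate resazurin.
- Seed your last plate from one pooled, counted suspension, remixing often and spreading every condition across both halves. Check that it looks even before adding BSO.

Seed today if you can, keeping your usual schedule. If it won't finish by Friday, present the four consistent runs and flag this one as confounded by seeding density.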